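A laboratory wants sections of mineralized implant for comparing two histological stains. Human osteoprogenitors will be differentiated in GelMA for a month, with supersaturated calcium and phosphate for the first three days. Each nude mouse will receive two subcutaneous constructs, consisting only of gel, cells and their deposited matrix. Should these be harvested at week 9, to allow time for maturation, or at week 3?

The first option relies on a process started at the outset still showing its result much later. Whatever is cleared during such a wait goes uncounted, however plentiful it once was. Immunologists meet this when they trap interferon inside monkey blood cells for staining. If they block secretion late, a brief burst has already escaped, and responsive cells look silent.

Cultured mineral corresponds to that burst, and the harvest to the trap. Waiting risks sections with nothing to stain, and the false conclusion that both stains are insensitive.

That this mineral can be short-lived is a matter of observation, still limited and unexplained. With no osteoinductive factor, expect it on CT during the first three weeks, but little or none from about week 5. Choose week 3, scanning at weeks 1, 2 and 3 to confirm that it is present. If older tissue or true bone is required, add BMP-2 when the constructs are implanted.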